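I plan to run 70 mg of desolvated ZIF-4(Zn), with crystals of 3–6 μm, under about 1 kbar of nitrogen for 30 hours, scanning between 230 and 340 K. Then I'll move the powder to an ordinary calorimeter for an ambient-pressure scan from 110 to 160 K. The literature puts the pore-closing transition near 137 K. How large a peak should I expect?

**Best answer**

People will warn you that large ZIF-4 crystals don't switch, but yours are comfortably under 10 μm.

Think instead about the stuff that is only there to provide the conditions. When it is highly concentrated and can reach the sample's interior, normally negligible interactions can decide the outcome. Neuroscientists meet this in low-chloride baths, where recycling vesicles stall before becoming fully acidic, probably because they have taken up so much of the bath's buffer.

Your equivalent is nitrogen in the pores. You may well see no peak in that window, and wrongly decide that the batch was bad. The direction and size are particular to ZIF-4: after about a day of this treatment, expect the transition near 190 K, with roughly a tenth of the original entropy change per total mass. Retained gas probably favours the contracted form. Around two-fifths of the powder may also become a dense, inactive polymorph, which pumping is unlikely to undo.

Staying far below published amorphisation or recrystallisation thresholds won't protect you, so treat what comes out as a new material. Record calorimetry and diffraction on fresh powder first. After exposure, extend your scan to about 250 K and look for a weak peak. Repeat quantitative diffraction on either side of it, and subtract the dense and non-transforming mass fractions from one. Report the entropy change both before and after dividing by that active fraction.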